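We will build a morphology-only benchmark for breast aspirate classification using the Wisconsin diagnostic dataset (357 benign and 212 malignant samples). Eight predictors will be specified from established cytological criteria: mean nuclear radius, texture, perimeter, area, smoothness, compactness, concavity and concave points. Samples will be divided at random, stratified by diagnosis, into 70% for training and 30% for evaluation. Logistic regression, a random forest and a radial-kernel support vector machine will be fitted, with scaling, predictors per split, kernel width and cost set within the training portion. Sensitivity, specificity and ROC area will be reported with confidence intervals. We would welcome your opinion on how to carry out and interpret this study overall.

The main thing to consider is whether tuning could fit noise and flatter the classifiers. That would inflate the training scores, but your evaluation samples play no part in scaling, tuning or choosing predictors, so overfitting would appear there as poorer performance. With roughly 148 malignant training cases for eight predictors, it should be modest anyway.

Radius, perimeter and area are nearly redundant, which will make their individual logistic coefficients unstable and blur the forest's importance rankings. Predictions will suffer little, because the same correlations hold in the evaluation set.

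I would go ahead as planned. Tune by cross-validation with scaling inside each fold, fix the decision thresholds on the training data, and evaluate once. As rough estimates, expect ROC areas near 0.98, with sensitivity around 90% and specificity around 95%. About 64 malignant and 107 benign evaluation cases will leave sensitivity uncertain by roughly seven percentage points either way, so paired comparisons probably won't identify a clear winner. You can read the results as a fair internal benchmark of nuclear morphology in this collection, while performance on another laboratory's aspirates would need separate validation.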